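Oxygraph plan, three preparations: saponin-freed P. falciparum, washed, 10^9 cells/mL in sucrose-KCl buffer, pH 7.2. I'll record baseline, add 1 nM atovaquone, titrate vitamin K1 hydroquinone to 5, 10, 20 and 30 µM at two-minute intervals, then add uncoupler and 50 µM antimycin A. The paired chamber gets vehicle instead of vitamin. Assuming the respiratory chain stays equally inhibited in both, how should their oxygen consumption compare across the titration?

Let's follow the electrons, remembering that the electrode records oxygen loss from any cause. We add vitamin K1 in its reduced form, and the intended route runs through complex III, cytochrome c and the oxidase. With that route equally inhibited, we might expect matching traces.

But naphthohydroquinones also react directly with oxygen at pH 7.2, giving semiquinone, superoxide and peroxide, and finally the quinone. The vehicle chamber has no such sink. Is it big enough to matter? Oxidising 30 µM hydroquinone consumes about 30 µM oxygen if peroxide accumulates, or 15 µM if it ends as water, out of roughly 200 µM available. Spread over eight minutes, that is roughly 2 to 4 µM per minute. Even a fraction of this could rival or exceed the residual respiration of inhibited blood-stage parasites.

Next we follow the vitamin itself. Some may oxidise in the stock, and some will aggregate or enter membranes, making the rate hard to predict. Conversely, parasite dehydrogenases or leftover reductant could reduce the quinone again, sustaining oxygen uptake without complex III.

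So we should expect the vitamin chamber to consume more oxygen, probably with a burst after each addition and greater total loss as the dose rises, despite identical inhibition. That would mimic rescued respiration. We should run the same titration in buffer alone and with parasites blocked beforehand by antimycin or cyanide. Autoxidation should resist antimycin, but the final addition alone could mislead us, because the rate also falls as hydroquinone runs out. Only inhibitor-sensitive uptake above those time-matched controls counts as respiration.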